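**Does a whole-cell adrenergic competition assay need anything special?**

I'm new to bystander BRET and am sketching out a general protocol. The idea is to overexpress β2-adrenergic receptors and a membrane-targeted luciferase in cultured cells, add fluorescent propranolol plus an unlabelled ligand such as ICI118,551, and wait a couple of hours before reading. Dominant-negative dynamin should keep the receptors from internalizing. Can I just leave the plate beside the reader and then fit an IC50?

**Best answer**

Put the plate on ice for those two hours. In HEK 293T cells overexpressing this receptor, a room-temperature incubation with low concentrations of ICI118,551 gives more signal than BODIPY FL-propranolol alone. This happens with dominant-negative dynamin present. Simple competition can only reduce tracer binding, so an IC50 fitted to that curve mixes displacement with something else. On ice you get a normal one-site curve, with an ICI118,551 IC50 around 10 nM.

Use 300 nM tracer, and include tracer-only and tracer-free wells. After the cold incubation, add 5 μM native coelenterazine for Gaussia luciferase and read the 530/480 ratio at 27 °C. Subtract the tracer-free ratio, express each change as a percentage of the tracer-only change, and fit.

Whether other ligands or cell types show the rise is unsettled. If you switch, run the series warm and cold, including low doses, and use ice if only the warm curve exceeds its tracer-only signal. For your β2 protocol, write in two hours on ice as the default, and quote that condition with the IC50, since cold affects affinity and kinetics.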